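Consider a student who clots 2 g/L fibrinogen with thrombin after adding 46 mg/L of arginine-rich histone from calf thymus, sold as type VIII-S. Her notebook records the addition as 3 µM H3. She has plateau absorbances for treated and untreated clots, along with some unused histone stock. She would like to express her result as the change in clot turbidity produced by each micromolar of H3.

Start with how the powder is made. Thymus chromatin contains all the histones, and bulk fractionation separates them imperfectly. Both H3 and H4 are rich in arginine, and core histones tend to travel together. Nothing in the name therefore guarantees H3. The working expectation is that H4 and H2 variants dominate and H3 is minor, although that rests on a single laboratory's evidence.

The balance weighs all these proteins at once. If the total concentration is C mg/L and histone i has mass fraction fᵢ, it contributes fᵢC mg/L. Since mg/L divided by kDa gives µM,

cᵢ = fᵢC / Mᵢ,

where M is 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B.

The student calculated 46/15.3, silently setting f to 1. Her dose is thus too high by 1/f. A hypothetical f of 0.05 would make the true dose 0.15 µM, twenty times lower.

Correcting the dose still cannot give her the answer. Every cᵢ is proportional to C, so all the histones rise together, and no dilution series can separate their effects. Nor can she work backward from clot appearance to composition, since this fraction can thicken or thin fibers and raise turbidity by varying amounts.

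The procedure follows from these points.

1. She should measure the response per micromolar with recombinant or individually purified H3, so that only H3 varies.
2. She should report the existing comparison as 46 mg/L mixed core histones versus none, giving the lot number.
3. She should estimate each fᵢ by tryptic LC-MS/MS. Variants share peptides, so she must group them by family and count those peptides once.
4. Because trypsin cuts H3 into easily missed pieces, she should cross-check by 15% SDS-PAGE or quantitative immunoblot with purified standards before stating any cᵢ.
5. She should use electron microscopy before translating turbidity into fiber diameter.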